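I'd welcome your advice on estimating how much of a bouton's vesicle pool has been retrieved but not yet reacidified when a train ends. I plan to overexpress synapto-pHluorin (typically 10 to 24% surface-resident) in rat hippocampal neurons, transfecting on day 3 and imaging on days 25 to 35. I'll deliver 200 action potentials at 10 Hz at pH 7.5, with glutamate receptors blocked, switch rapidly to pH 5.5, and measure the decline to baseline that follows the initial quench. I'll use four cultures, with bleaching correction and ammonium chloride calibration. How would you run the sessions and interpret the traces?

It helps to follow the reporter through your 20 s train. It starts dark inside a vesicle and brightens on fusion. By the end, it is still on the surface, possibly having spread along the axon, or retrieved and already reacidified, or retrieved and still alkaline. Impermeant acid quenches the first group, and the second is already dark, leaving the population you want. Anything retrieved after the switch encloses acidic solution and stays dark.

Could the large surface pool inflate that signal? With a pKa near 7.1, pHluorin retains only about 2.5% of its maximum brightness at pH 5.5. Even 24% on the surface therefore contributes under 1% of the total calibrated signal, and this subtracts out with the acid baseline. Resident reporter can also be retrieved, but it then marks a real endocytic vesicle, so it should cause little distortion.

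The main loss is reacidification during the switch. With a time constant of roughly 4 s, a 0.3 s exchange loses about 7%, which you can correct by extrapolation. Only an exchange taking seconds would seriously compromise the estimate.

Your plan should work. Use MES for the acid solution, hold temperature constant and image at around 5 to 10 Hz. Give a resting acid pulse to establish exchange speed and the quenched baseline, allow recovery, then stimulate and switch at the last action potential for about 15 to 20 s. A flat resting quench, and a similar plateau after the train, will confirm that acid is not appreciably reaching internal reporter. Rest several minutes between trials and apply ammonium chloride last. Fit the slow decline, extrapolate to the end of the train, and divide its amplitude by the ammonium chloride increment over resting fluorescence at pH 7.5. That gives the fraction of the internal pool retrieved but still alkaline, probably several percent as a rough estimate, while the time constant describes reacidification.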